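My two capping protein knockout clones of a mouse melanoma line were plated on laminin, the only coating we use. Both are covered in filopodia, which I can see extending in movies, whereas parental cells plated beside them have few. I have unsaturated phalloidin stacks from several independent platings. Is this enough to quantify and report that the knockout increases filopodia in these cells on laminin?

A hasty verdict that one coating is never enough would throw out a usable result. The concern about coatings arises when strongly attached cells show no extra filopodia. Knockout fibroblasts on fibronectin can look that way, with dense stress fibers and enlarged adhesions, and they must be examined on glass or poly-L-lysine before anyone accepts the negative.

Your clones are already covered in filopodia, so laminin is evidently not concealing the phenotype. Your movies also show outward growth, which distinguishes these structures from retraction fibers.

Proceed with the data you have. Project the stacks, hide the sample labels, and count filopodia per cell, measuring each from the cell edge to its tip. Within every plating, subtract the parental average from each clone's average. Present those differences with their uncertainty, using platings as replicates and showing the clones separately. Keep the words "on laminin" in your conclusion, because the size of the effect may differ elsewhere. That claim requires no further surfaces.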